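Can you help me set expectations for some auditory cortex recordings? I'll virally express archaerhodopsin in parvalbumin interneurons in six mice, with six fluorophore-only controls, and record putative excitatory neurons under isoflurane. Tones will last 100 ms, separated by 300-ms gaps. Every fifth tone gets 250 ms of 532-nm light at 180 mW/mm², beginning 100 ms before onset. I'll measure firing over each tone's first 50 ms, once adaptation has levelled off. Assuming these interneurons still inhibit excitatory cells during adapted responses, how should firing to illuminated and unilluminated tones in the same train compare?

From a parvalbumin cell's perspective, a tone arrives every 400 ms and light arrives every two seconds. The pump hyperpolarises the cell within roughly ten milliseconds, so suppression is established well before the tone and lasts throughout the 50 ms counting window. Neighbouring excitatory cells receive their usual adapted input with less of the fast inhibition that normally trims it. The light ends 150 ms after tone onset, leaving 250 ms of darkness before the next tone.

The main question is whether the circuit recovers in that interval. Pump current ends within tens of milliseconds, and any rebound firing should mostly pass within roughly 100 ms. Extra excitatory spikes could leave some synaptic depression or afterhyperpolarisation, but this would have to rival the direct loss of inhibition and persist across several of the four unlit tones to distort the comparison badly. That is unlikely. The pH changes associated with prolonged archaerhodopsin activation should also be modest with brief pulses at a 12.5% duty cycle. Comparing the first and fourth tones after each pulse would reveal any residue.

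The tissue also absorbs light, but with 1.75 seconds to cool between pulses, warming should be small for a typical narrow fibre. Any resulting change in firing would also appear in the fluorophore-only mice.

Illuminated tones should therefore evoke higher firing than unilluminated tones in the same train in archaerhodopsin mice, with little or no difference in controls. The size will vary with expression and depth, and poorly lit cells may barely change. Spontaneous firing will probably rise too, so the 100 ms of light before each tone is useful for separating that shift from the increase in the evoked response. The unilluminated tones should serve as a sound adapted baseline.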